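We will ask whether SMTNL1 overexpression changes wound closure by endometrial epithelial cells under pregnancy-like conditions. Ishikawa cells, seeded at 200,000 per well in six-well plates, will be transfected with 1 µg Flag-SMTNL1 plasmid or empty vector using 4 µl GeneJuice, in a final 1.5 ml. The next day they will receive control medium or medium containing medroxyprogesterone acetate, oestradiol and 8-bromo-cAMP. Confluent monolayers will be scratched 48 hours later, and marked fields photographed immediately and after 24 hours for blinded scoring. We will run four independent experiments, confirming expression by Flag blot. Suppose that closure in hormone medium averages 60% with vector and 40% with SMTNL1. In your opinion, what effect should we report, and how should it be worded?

Let's follow one Ishikawa cell through the week. On day zero it meets the DNA complexes, and our first worry is that it gets sick and later crawls slowly for that reason alone. But 1 µg of DNA with 4 µl of GeneJuice is a modest dose for a six-well plate, and the vector cell receives the same. To lose a third of its closure through toxicity, the SMTNL1 culture would need substantial construct-specific injury, which should show as rounding, floating cells or failure to reach confluence. With comparable monolayers three days later, that is an unlikely explanation.

On day one our cell meets the hormones and cAMP analogue, on day three its neighbours are scraped away, and on day four we measure. Does it still contain SMTNL1? Division dilutes the plasmid, but crowding slows division, and expression commonly persists at 72 to 96 hours. We can confirm that by taking the Flag lysate at the endpoint. Some neighbours were never transfected, but they would tend to shrink the difference, so our number describes a mixed culture.

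During the last 24 hours, the cell spreads, crawls and perhaps divides. Proliferation could contribute appreciably to filling the gap, so we can't assign the whole difference to motility. Our question is about wound closure, though, which includes all three.

So we report the effect as measured, provided the four experiments support it: "In Ishikawa cells treated with medroxyprogesterone acetate, oestradiol and 8-bromo-cAMP, transient Flag-SMTNL1 overexpression reduced 24-hour wound closure from 60% to 40% relative to empty vector, a decrease of 20 percentage points, or one third." We add the confidence interval, and call the effect hormone-dependent only if it differs from the corresponding effect in control medium.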